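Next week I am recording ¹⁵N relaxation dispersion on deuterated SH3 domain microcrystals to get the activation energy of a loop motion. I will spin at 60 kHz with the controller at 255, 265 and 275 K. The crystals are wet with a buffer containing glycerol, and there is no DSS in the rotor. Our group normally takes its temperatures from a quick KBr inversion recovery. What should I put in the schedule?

Your most valuable addition is a methanol session, since you lack DSS and glycerol may confuse the water reading. Inversion recovery alone could return your nominal 20 K range and still be 50% too large, costing about a third of the activation energy. KBr's own shift can contradict it by around 10 K. This does not happen in every lab, so find out whether it does in yours.

Begin with KBr spinning slowly at a known temperature to fix T_ref and δ_ref. At 60 kHz, with the protein's flows and three settings, collect ⁷⁹Br shifts (ppm, corrected for drift) and T1 values (seconds). Get kelvin from T = T_ref − (δ − δ_ref)/0.025 and from T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶.

Repeat those conditions with neat methanol, well sealed. The ppm difference between its peaks gives T = 409.0 − 36.54Δ − 21.85Δ², usable from 180 to 330 K.

Take methanol as your axis provided a second range falls within 1–2 K of its range, and keep outliers out. Without any agreement, quote an energy for each scale. Document offsets separately, and mention that these standards miss spin-lock heating of your crystals.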